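You might see a healthy fluorescence ratio in algae stored for months and declare that they're photosynthesizing. Yet under light, they may show no measurable electron transport. The ratio tells you how efficient the remaining machinery could be, without asking it to keep running. Any undemanding sign can survive the loss of a demanding function.

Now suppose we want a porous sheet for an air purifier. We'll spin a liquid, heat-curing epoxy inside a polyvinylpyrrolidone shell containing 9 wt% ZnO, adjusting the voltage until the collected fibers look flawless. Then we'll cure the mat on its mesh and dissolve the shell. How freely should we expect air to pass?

Once again we're looking at something that hasn't been put to work, and that invites overconfidence. Fiber shape is our fluorescence ratio, and airflow our electron transport. The shell can look flawless around a core that won't stand alone, so we may badly overestimate permeability.

With silicone cores, ZnO in the shell can leave a practically airtight film, even with only about 1 wt% retained, possibly by impairing the cure. For epoxy, that's grounds for suspicion, so measure airflow through washed samples beside particle-free ones. If they seal, borrow the silicone remedy. Cure plain fibers fully, rinse three times in ethanol, and only then graft ZnO from isopropanol under 365 nm light for two hours, checking that it sticks to epoxy and that air still gets through.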